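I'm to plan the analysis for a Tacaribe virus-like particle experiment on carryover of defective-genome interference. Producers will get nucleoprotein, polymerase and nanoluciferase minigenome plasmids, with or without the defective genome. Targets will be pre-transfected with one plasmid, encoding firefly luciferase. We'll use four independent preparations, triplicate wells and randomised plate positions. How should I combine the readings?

Edge effects shouldn't favour either group, since positions are randomised.

Pre-treating the reporting cells makes me pause, because topping up a limiting component can hold output high despite a real loss, and no statistics would repair that. Tacaribe targets given extra nucleoprotein and polymerase largely hide interference despite reduced packaging, probably because competition eases. That is the reason for preferring untransfected targets when they're bright enough.

But it takes added replication machinery, and firefly luciferase supplies none. In that respect my targets match untransfected ones.

I'll analyse as usual: normalise to firefly, average the triplicates, and calculate one ratio per preparation, with the defective genome over without. I'll report the geometric mean and confidence interval, with n equal to four.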